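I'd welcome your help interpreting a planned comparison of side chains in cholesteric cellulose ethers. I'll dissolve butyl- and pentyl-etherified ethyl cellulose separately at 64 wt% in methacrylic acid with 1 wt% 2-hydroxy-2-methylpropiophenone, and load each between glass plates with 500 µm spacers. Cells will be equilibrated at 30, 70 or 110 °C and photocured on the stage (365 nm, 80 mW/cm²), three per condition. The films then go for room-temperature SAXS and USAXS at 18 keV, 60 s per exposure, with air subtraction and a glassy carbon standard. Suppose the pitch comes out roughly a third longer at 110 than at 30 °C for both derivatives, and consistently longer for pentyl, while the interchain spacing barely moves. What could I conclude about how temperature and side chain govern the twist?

Pitch depends on both the spacing between chain layers and the rotation from one to the next: the twist angle is 360° times the spacing divided by the pitch. A longer pitch could therefore mean wider spacing or weaker twist, and your two measurements help separate them.

The main question is whether curing preserves the liquid's structure. Methacrylic acid shrinks on polymerisation, but it makes up only about a third of the mixture. I would roughly estimate 5 to 10% overall contraction, mostly through the thickness. That can shorten the absolute pitch, but should do so similarly across samples, and differences in conversion could hardly generate a change of a third. Rapid photocuring of such a viscous solution also leaves little time for the helix to rewind. Serious disruption should show as haze and broadened or missing pitch peaks.

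The spacing is also measured after cooling, so any reversible thermal expansion at the curing temperature will have disappeared. However, explaining the pitch by spacing alone would require about 33% expansion over 80 degrees. At fixed composition, ordinary expansion is roughly a few percent, far too small to change the interpretation.

You could reasonably conclude that temperature and side chain control pitch mainly through the twist angle. A pitch one third longer at constant spacing means about 25% less twist per layer at 110 than at 30 °C, and pentyl gives less twist than butyl under matched conditions. Report the absolute values as those of the cured films, with the angle as an inferred average. Attributing the difference specifically to side-chain length assumes comparable degrees of substitution, and the data do not identify which molecular interaction weakens the twist.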